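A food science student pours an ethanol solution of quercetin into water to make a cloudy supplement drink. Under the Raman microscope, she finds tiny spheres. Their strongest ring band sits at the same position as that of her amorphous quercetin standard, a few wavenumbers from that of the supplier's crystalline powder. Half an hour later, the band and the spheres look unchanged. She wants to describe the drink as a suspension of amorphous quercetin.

**What does the band establish?**

It argues against the supplier's crystal form only. An unmeasured form could share the amorphous band position.

**Do the lasting spheres settle the matter?**

They do not, because droplets can crystallize without losing their outline.

**What should she do next?**

She should examine wet spheres, surrounding liquid and sediment separately, immediately and at intervals, by diffraction or by rotating them between crossed polarizers. She can call a sample amorphous only if no order appears and its whole Raman spectrum matches the amorphous standard.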